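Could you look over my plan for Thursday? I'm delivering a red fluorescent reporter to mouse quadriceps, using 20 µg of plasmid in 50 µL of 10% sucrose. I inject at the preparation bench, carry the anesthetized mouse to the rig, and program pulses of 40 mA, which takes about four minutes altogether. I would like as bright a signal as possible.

Inject at the rig, with the stimulator already armed, and pulse immediately. Sucrose boosts the field at fixed current by lowering conductance, but that drop shrinks by around 40% in a minute and vanishes by five. Your four minutes would sacrifice most or all of the boost, and even one could halve your signal. Have the electrodes ready on the needle, and allow twice the voltage that uninjected muscle needs. Then check that I/V during the pulse is below its preinjection value. If it isn't, examine timing, placement and leakage.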